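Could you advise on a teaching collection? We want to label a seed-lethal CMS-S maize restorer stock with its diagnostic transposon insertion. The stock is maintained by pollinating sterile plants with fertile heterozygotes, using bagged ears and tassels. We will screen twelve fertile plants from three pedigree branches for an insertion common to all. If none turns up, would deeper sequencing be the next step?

Stray pollen is what most people would suspect, but your bagged crosses make it an unlikely explanation.

I would look at "common to all". When a screen makes one expected property mandatory, true cases without it are discarded unexamined. Cell biologists do this by keeping only engineered clones with extra protein: a self-repressing regulator can be working while its total level falls, possibly because of feedback.

Your diagnostic insertion could be that discarded clone. New restorer mutations occur at many loci in CMS-S maize, and your crosses select them because unrestored pollen fails. A fertile plant can thus lack the original insertion, and you would wrongly decide that the stock has no usable tag. More reads cannot find absent DNA.

Accept ten of twelve from the beginning, and treat absence throughout one branch as a single possible event, since a new restorer is inherited. Verify absences by PCR, then cross noncarriers with CMS-S heterozygous carriers. If about half the kernels are defective, the restorers are allelic and your tag is doubtful. If kernels are normal, keep the tag and catalogue the exceptions as a separate restorer stock.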